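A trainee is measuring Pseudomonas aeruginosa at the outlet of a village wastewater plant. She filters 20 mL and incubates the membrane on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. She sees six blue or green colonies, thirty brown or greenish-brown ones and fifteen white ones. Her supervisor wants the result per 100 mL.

**Which colonies are candidates?**

All 36 blue, green or brownish colonies qualify. In effluent, most P. aeruginosa look brownish, while purely blue or green colonies usually belong to other species.

**How can she confirm them cheaply?**

She should restreak each directly on the same agar and incubate identically. Many impostors grow on the membrane yet fail here, whereas nearly all P. aeruginosa return.

**What should she report?**

She reports five times the number regrowing in target colours, expecting to lose roughly a quarter. That fraction is tentative, and identifying colonies from parallel non-selective streaks would show what she lost.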